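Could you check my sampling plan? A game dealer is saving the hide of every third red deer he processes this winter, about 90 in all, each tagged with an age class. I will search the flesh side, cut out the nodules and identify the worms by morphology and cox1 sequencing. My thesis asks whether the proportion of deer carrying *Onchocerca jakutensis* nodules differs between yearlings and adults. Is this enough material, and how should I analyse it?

Hides suit this question. They mislead when a survey concerns *O. flexuosa* or the mix of species, because *O. flexuosa* nodules tend to stay in the fascia of the back muscles at skinning. Your only target is *O. jakutensis*, whose nodules come away with the hide, so you can go ahead without arranging carcass access.

Ask the dealer to keep strictly to every third animal, whether or not he notices lumps. Search each inner hide with the same effort, paying particular attention to the lower back and thighs, and record where each nodule lies. Keep your identification step, since position alone does not establish species.

Count a deer as positive if at least one nodule contains confirmed *O. jakutensis*. For each age class, divide positives by deer examined and give a 95% Wilson interval. Compare the classes with Fisher's exact test, and report the difference with its confidence interval. Ninety animals will reliably reveal only a fairly large difference, particularly if yearlings are scarce.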